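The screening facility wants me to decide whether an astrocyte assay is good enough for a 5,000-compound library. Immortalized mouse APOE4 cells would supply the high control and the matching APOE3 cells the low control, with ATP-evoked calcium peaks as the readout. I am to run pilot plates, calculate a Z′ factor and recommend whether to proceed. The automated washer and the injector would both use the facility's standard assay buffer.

Z′ is 1 − 3 × (sum of the control standard deviations)/(absolute difference between the control means), so everything rests on my controls staying apart. In a serum-free buffer they won't. APOE3 peaks reach APOE4 height within 2-5 minutes of serum removal, less time than a plate may spend waiting for the reader. I'd get a negative Z′ and reject the assay, even though the lines differ about 2.5-fold in serum.

I therefore need the washer loaded with DMEM containing 10% fetal bovine serum. The same medium goes in the wells during de-esterification and reading, and I'll use it to dilute the compounds and the ATP. The facility might offer B27 as a more defined supplement, but that hides the difference as well, even after a night in it. Lipoprotein-deficient serum won't do either, because the lipoprotein fraction is what restrains APOE3.

Any withdrawal wells will stay out of the control statistics. If the serum plates reach the usual Z′ threshold of 0.5, I'll recommend screening in that medium. If they fall short, I'll work on well-to-well variation with the serum left in.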